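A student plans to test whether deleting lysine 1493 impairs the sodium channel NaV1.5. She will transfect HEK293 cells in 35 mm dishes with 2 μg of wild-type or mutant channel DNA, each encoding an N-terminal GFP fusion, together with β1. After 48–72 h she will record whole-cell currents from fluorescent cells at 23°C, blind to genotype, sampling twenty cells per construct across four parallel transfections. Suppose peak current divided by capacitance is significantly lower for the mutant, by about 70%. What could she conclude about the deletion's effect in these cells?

She could conclude that deleting lysine 1493 causes a substantial loss of NaV1.5 function in these cells, leaving about 30% of the wild-type peak sodium current density under her recording conditions.

The comparison is a fair one. Both constructs carry the same tag, are expressed with β1 from the same amount of DNA, and are recorded at the same temperature. Dividing by capacitance accounts for cell size, and blinding prevents her from favouring brighter or healthier cells in one group. Endogenous sodium currents in HEK293 cells are small beside the nanoampere currents typical of transfected NaV1.5.

Transient expression does vary several-fold from cell to cell, so could the mutant cells simply have taken up less DNA? Choosing fluorescent cells excludes untransfected ones, and if the cell-to-cell standard deviation were roughly half the mean, twenty cells would give a standard error of roughly 11%. Differences between transfection days add some uncertainty, but both constructs share them because they are run in parallel. To explain the result, uptake would have to be about threefold worse for the mutant across four transfections. Ordinary variation is very unlikely to do that.

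Peak current depends on the number of channels at the surface, the probability that each is open at the peak, and the current through each open channel. Her result shows that the product of these has fallen, without identifying which is responsible. Activation and inactivation curves, together with a measurement of surface expression, would be the next steps in finding out how the deletion reduces the current.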